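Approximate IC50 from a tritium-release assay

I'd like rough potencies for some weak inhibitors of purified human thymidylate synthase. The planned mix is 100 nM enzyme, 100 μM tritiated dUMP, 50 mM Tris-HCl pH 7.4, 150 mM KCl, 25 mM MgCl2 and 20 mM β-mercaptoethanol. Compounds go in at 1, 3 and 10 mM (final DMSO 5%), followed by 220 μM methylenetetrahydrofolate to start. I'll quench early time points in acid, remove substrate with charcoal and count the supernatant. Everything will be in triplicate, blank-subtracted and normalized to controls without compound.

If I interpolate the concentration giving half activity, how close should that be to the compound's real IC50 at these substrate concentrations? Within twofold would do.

Thymidylate synthase releases tritium from carbon 5 of dUMP into water as it makes dTMP. Charcoal removes the unreacted nucleotide, so blank-subtracted supernatant counts measure turnover, and early time points give the initial rate. At a turnover of very roughly one per second, 100 nM enzyme uses about 6 μM substrate per minute, so the first minute or two should give ample signal with little depletion. The enzyme is also ten thousand times less concentrated than your lowest inhibitor dose, so binding won't deplete free compound.

Could the 5% DMSO be mistaken for inhibition? If the controls contain the same final DMSO, its effect on rate divides out. Even if they didn't, it would have to be substantial to break your tolerance. For a simple inhibition curve, a 10% loss of activity to solvent would lower the apparent IC50 to about 0.8 of its true value, and it would take a 25% loss to halve it. A brief exposure to 5% DMSO usually affects a soluble enzyme only modestly. Make the no-compound controls up to 5% as usual, and the solvent needs no further attention.

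That leaves the interpolation. Your doses are about threefold apart, and an ordinary inhibition curve is nearly straight against log concentration around its midpoint. For example, a true IC50 of 5 mM gives about 63% activity at 3 mM and 33% at 10 mM, which interpolates to almost exactly 5 mM. An error of five percentage points in activity shifts the estimate by roughly 20–25%.

You should therefore be comfortably within twofold for any dissolved compound whose results bracket half activity. Interpolate on a log concentration axis and quote an approximate IC50 at 100 μM dUMP and 220 μM methylenetetrahydrofolate. Report compounds that don't cross 50% within the series as below 1 mM or above 10 mM.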